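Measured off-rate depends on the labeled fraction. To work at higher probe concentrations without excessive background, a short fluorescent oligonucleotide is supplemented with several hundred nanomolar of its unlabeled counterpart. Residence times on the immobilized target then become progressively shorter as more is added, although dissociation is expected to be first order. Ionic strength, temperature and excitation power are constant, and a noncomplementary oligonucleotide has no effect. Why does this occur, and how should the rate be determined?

The likeliest cause is competitor-induced dissociation. A short duplex frays at its ends, and an unlabeled copy may pair with the briefly exposed target bases and prevent the labeled strand from zipping back up. This adds a concentration-dependent exit route that a noncomplementary strand cannot provide. Simple competition for empty targets would only lengthen the dark intervals. Several hundred nanomolar can be enough without a designed toehold, at least for a short probe in a DNA gap in crowded, high-magnesium buffer. The effect doesn't appear in every system and the mechanism is unproven, so test it in yours. Also check whether the target has repeats or the unlabeled strand can pair with any extra bases, since a foothold would speed exchange.

The other candidate is that the longer dwells are inflated by merged events. Rapid rebinding, or overlapping binding at unresolved targets, can look like one long event, and unlabeled strand breaks these up by occupying vacant sites. In that case, the shorter times are nearer the truth.

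To distinguish them, omit the unlabeled strand, reduce the labeled probe and target density about fivefold, and double the frame rate. If dwells shorten, or the original traces show double-height intensity steps, events were merging. If dwells are unchanged and shorten only with competitor, displacement is favored, though very fast rebinding of the same strand could look similar.

To determine the rate, hold the labeled probe at a few nanomolar and measure five or six unlabeled concentrations, including zero, with several hundred events each. Fit the dwell distributions by maximum likelihood, allowing for the shortest detectable event and for events cut off by the end of the movie. If two exponentials are needed, take k_obs as the reciprocal of the population-weighted mean dwell. Then try fitting k_obs = k_off + k_ex × C, where C is total probe concentration, because labeled strands can displace too. The intercept is the spontaneous off-rate and the slope is the apparent exchange rate constant, which can far exceed toehold-free values for long duplexes. Use only the initial linear region if the plot curves, and correct for bleaching by extrapolating a power series to zero.

Confirm the intercept by washing out all free probe, if the lifetime is long enough. If you need high concentrations routinely, report the rate at that total concentration, or use a fluorogenic probe to reduce background.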